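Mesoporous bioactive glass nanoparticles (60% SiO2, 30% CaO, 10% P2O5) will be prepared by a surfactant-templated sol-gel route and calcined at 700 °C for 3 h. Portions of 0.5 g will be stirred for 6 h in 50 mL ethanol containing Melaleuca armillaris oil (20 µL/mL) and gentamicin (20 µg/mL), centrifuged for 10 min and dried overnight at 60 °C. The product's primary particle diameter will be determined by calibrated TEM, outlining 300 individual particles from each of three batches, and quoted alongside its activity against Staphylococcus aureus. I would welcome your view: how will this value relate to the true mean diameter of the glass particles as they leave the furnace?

Let's follow a particle from the furnace to the grid and ask what could change its outline. We first stir it in ethanol. Bioactive glass leaches calcium and grows phosphate deposits in aqueous media, but ethanol with a little water supports very little of that chemistry. For an illustrative 100 nm particle, even a 3% diameter loss requires dissolving about 9% of the solid, which is implausible here. Stirring may separate agglomerates without breaking primary particles, and drying at 60 °C won't shrink a network already calcined at 700 °C.

Could the cargo add a coat? We have only 1 mg of gentamicin for 500 mg of glass, so even complete deposition outside would add roughly 0.1 nm or less. The oil is more plentiful, at 1 mL, but most leaves with the supernatant. What remains mainly enters the pores or evaporates during drying and in the microscope vacuum. The rigid glass doesn't swell, and any thin organic film has weaker contrast than the calcium silicate edge we are outlining.

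Then we centrifuge, which could discard the smallest particles. At a few thousand g, an isolated 100 nm particle moves only around a centimetre in ten minutes, so this deserves a thought. However, calcined powder that has merely been stirred travels mostly as agglomerates, and a micrometre cluster settles tens of times faster, carrying small and large primaries together. To shift the mean by 5%, we would have to lose about a tenth of the particles, all at half the mean diameter. That is unlikely with a clear supernatant.

We should therefore obtain essentially the true number-mean primary diameter of the glass leaving the furnace, within a few percent for calibration and outlining. We can quote it alongside the antibacterial activity as the dry primary particle diameter.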